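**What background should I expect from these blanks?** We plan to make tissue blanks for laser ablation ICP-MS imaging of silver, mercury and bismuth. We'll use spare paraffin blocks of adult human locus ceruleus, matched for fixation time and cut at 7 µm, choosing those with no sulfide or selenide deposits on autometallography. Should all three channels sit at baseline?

**Best answer**

You're certifying something as clean with a test that knows only certain kinds of dirt. Other kinds pass unchallenged. Microbiologists meet this logic when they purge DNA surveys using lists of mostly bacterial contaminants, and contaminating archaea stay in, looking like real inhabitants.

Autometallography's "list" is reactive inorganic deposits, whereas your spectrometer responds to the element in any form. Metal in a supposed blank would inflate your thresholds and hide real signals later.

Although the stain is far more sensitive, expect something like half or more of those blocks to show metal, with silver the likeliest. That estimate rests on little data, and chemical form is the probable explanation rather than a proven one.

Test every candidate by both methods, as neither clears tissue for the other. Set thresholds from processing blanks and surrounding tissue, and check doubtful silver-107 against silver-109. If you reuse stained, silver-mapping blocks as positive controls, don't assume that their grains are silver. First check that potassium cyanide, which removes silver, abolishes staining in an adjacent section.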